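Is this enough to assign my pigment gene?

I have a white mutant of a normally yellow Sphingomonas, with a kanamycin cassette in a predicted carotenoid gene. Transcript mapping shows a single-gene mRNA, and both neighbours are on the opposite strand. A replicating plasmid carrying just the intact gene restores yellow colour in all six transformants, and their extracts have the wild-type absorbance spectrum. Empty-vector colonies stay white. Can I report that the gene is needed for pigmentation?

Most people would compare the rescued clones with the empty-vector control and credit the gene, and that is right here. That reading becomes unsafe when an insertion silences later genes in an operon, because the plasmid may recombine with the chromosome and switch them back on. Your gene is transcribed alone, so there are no such genes to restore. Even if recombination occurred, it would give back only the function you meant to supply. Report that the gene is required for pigmentation, and show the spectra for wild type, mutant and both plasmid strains.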